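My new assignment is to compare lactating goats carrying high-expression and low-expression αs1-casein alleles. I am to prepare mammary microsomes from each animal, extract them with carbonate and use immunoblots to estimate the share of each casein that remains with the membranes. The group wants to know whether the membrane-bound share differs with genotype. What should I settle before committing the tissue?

I first need to know that the extraction empties the vesicles. In rat mammary organelles, pH 11.2 carbonate leaves a small amount of luminal β-casein, which can even float with membranes. If goat behaves similarly, a difference in leftover contents could pass for a genotype effect on binding. Goat is also reported to retain less αs1-casein than rat, so a little background could matter.

That gives me a reason to test carbonate. For each genotype, I'll blot the washed carbonate pellet next to unextracted microsomes for calnexin, protein disulfide isomerase (PDI) and β-casein. If calnexin stays and both soluble markers vanish, carbonate is fine. Losing PDI alone won't show that casein has gone.

If that check fails, I'll try the buffer that works in rat, although its advantage hasn't been established in goat. Everything will stay at 4°C with protease inhibitors.

1. I'll give 100 µg of protein 30 minutes in 250 µl of 25 mM HEPES-KOH pH 7.4 containing 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.1% (w/v) saponin and 0.3% (v/v) Tween 20. I won't add more Tween, which could cost me retained αs1-casein.
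2. I'll pellet at 110,000 g for an hour, set the supernatant aside and wash with 10 mM HEPES pH 7.4.
3. I'll load the membranes in 2 ml of 60% sucrose beneath 2 ml of 40% and 0.5 ml of 10%, all in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl and 2 mM EDTA. The run is 15 hours at 35,000 g.
4. I'll probe supernatant, fractions and pellet against an unpermeabilised sample, requiring floating calnexin and release of both soluble markers. A bound casein must be enriched in the upper three 1 ml fractions over those beneath, since the third catches some load.

I'll start with the carbonate check, then use one extraction that passes in both genotypes for every animal.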